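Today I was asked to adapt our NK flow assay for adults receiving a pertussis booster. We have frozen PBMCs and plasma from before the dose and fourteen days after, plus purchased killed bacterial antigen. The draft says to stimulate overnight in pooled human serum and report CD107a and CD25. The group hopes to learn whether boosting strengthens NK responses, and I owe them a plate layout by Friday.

First I should run a pertussis ELISA on the pool. With influenza, existing IgG sustains both proposed markers, and they stay nearly flat after vaccination when serum is fixed. I could get the same false reassurance that nothing happened. I also shouldn't equate CD25 with T cell help, since in that system blocking type I interferon or removing IgG lowers it, while neutralizing IL-2 doesn't detectably.

Plate one will ask whether the cells changed. Both visits get 18 hours, with or without antigen, in 10% serum from a single lot, either untouched or protein G-depleted. My endpoint is IFN-γ: (antigen minus control) at day fourteen, less the same at baseline, within each medium. I'll separate cytomegalovirus carriers, whose boost may be small.

Plate two will ask whether the antibodies changed. Baseline cells get antigen and either of their donor's plasmas for six hours, with CD107a analyzed by vaccine product.

I'm borrowing from influenza, where labs disagree and plasma after injection can raise or lower degranulation. I'll pilot the direction and confirm that IFN-γ withstands depletion but falls with anti-IL-2.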